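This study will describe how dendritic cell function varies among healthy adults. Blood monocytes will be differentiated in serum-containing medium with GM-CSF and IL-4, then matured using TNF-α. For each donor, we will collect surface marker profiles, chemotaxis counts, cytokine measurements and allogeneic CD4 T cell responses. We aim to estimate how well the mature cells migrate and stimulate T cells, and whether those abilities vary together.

The primary analysis will use cells washed free of IL-4 before maturation. Adding TNF-α to the existing culture would understate both abilities, because continued IL-4 can reduce CCR7 by half or more, cut migration by up to nearly half and weaken T cell activation. Partial medium changes will not be accepted, since 1 ng/mL is enough to depress CCR7.

1. We will recover all immature cells, including the floating fraction, centrifuge them and discard the spent medium.
2. We will wash them three times in large volumes of cytokine-free RPMI and record each wash.
3. Cells will mature for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Neither IL-4 nor IL-13, which also suppresses CCR7, will be added.
4. For the first donors, we will also keep an immature control and a portion matured with IL-4, comparing conditions within each donor.
5. We will confirm viability, verify identity with CD1a and DC-SIGN, and report CCR7 and CD25 alongside CD83. CD83 alone can make incompletely matured cells appear ready.
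6. Chemotaxis will run for five hours across 8 µm pores toward 500 ng/mL CCL19 in RPMI with 1% human albumin. Net percentage migration equals 100 × (cells migrating to CCL19 − cells migrating to medium) / cells loaded. Each condition supplies its own background, which IL-4 can raise.
7. We will measure T cell activation, IFN-γ and IL-2 at matched cell ratios, then correlate activation with net migration across donors.
8. IL-12p70 will be measured after 24 hours of restimulation with soluble CD40L, as TNF-α alone rarely yields detectable amounts.

The rationale comes from a single laboratory's serum-containing cultures, so step 4 provides our local check. We will not extend conclusions to maturation with LPS, CD40L or PGE₂ cocktails, or to behavior in vivo.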